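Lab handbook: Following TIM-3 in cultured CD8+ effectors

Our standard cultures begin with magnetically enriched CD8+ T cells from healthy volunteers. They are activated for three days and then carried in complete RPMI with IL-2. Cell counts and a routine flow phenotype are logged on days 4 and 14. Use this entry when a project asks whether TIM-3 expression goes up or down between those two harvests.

Always measure surface and total protein together. Day 14 cells can retain much of their TIM-3 internally, so routine phenotyping alone may record a loss when there has been a gain.

1. Save whole-cell lysate at both harvests, since you will need an independent check.
2. Stain for CD8 and viability, using a fixable dye that withstands later processing. Split each sample into "surface" and "total" tubes.
3. Incubate both with saturating anti-TIM-3 on ice for 30 minutes, then wash. This labels the exposed pool.
4. Fix both for about 15 minutes in 2% paraformaldehyde, wash and permeabilize, so that processing affects them equally. Five minutes in 0.1% Triton is a starting point for clone F38-2E2. Verify that the epitope and fluorophores tolerate it.
5. Block with serum. Give the total tube the same conjugate for 30 minutes and the surface tube buffer. This is the essential step, because it reveals the internal pool. Wash twice and acquire.
6. Carry fluorescence-minus-one controls through identical handling to establish background. They cannot reveal nonspecific antibody binding, so titrate the second stain beforehand on knockdown or unstimulated Jurkat cells.
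7. Subtract matched backgrounds from the medians to get S (surface) and T (total). Record S(day 14)/S(day 4) and T(day 14)/T(day 4) for each volunteer, since they can move oppositely. A lower S/T suggests inward redistribution, but is only a relative index because fixation changes binding.
8. Immunoblot the lysates to validate T, or to replace it if staining fails. Confocal imaging checks location, and qPCR adds support. Surface CEACAM1 is an optional companion marker because it may track surface TIM-3.

Surface staining is sufficient for sorting or for assessing ligand or antibody access, although dim cells may still contain active TIM-3. Evidence for the pattern is thin, so establish its size in your cultures. Do not assume it extends to CD4+, tumor-infiltrating or chronically stimulated cells.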